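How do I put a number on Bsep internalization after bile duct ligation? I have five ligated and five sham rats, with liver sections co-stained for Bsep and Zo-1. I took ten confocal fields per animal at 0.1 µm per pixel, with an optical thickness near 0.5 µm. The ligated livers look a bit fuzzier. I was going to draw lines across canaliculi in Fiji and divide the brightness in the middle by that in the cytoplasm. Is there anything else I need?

Keep the lines, but move your numerator to the Zo-1 peaks and skip the middle entirely. Central ratios understate group differences, and inside/total fractions can miss them altogether. The likely, though unproven, reason is that your slice sometimes hits microvilli and sometimes only lumen, so even a healthy canaliculus can have a dark middle.

1. Run lines 8 µm long and 0.3 µm wide squarely across straight, unbranched stretches.
2. Judge them by Zo-1 only. You want flat tails, peaks 0.8–2.5 µm apart with heights within 15%, and a valley under 20% of the smaller peak. Ligation dilates canaliculi, so adjust the spacing if necessary.
3. Keep the best 20–30 per image, weighting symmetry and valley depth equally.
4. Add up Bsep on both sides in three zones: M (0.5 µm centered on each peak), N (the following 0.5 µm outward), and F (a 1 µm window deeper in the cell).
5. Compute **M/(N + F)**, which drops with internalization.

Your sample size is five rats per group. Make sure the shams agree, and report whole-profile variance as a cross-check.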